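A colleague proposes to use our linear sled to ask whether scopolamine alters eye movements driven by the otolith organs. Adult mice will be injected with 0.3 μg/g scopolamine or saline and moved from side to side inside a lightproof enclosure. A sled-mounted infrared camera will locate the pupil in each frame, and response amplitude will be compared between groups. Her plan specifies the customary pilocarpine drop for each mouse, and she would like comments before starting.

A pupil tracker yields usable data in darkness only while the pupil stays small enough to follow, whether the animal rides a sled or a turntable. Under systemic scopolamine, pilocarpine alone falls short of this, although the support for that statement goes no further than anecdote. Her plan therefore risks losing the treated group's recordings.

I recommend adding brimonidine 0.2%/timolol 0.5% eye drops, which make dark tracking possible in adult mice at her dose. The saline group must get them too, so that only the injection differs.

She will have to find her own volume and timing. A few scopolamine mice should complete full sessions on separate days, one with pilocarpine only and one with a minimal eye-covering volume of brimonidine/timolol added. She should record pupil diameter, dropped frames, temperature and alertness. Because the drops might themselves affect the response, a few saline mice should also try both regimens on different days, in balanced order.

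Reduced control responses, cooling or drowsiness would require an adjusted dose and another pilot. I support proceeding with the combination in both groups, unless pilocarpine alone proves reliable throughout.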